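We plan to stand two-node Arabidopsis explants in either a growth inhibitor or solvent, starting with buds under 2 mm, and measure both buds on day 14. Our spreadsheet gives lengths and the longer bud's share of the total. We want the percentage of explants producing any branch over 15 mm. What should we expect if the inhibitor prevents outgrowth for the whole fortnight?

One reading after two weeks can conceal a good deal, because early differences have time to even out. With paired buds, a dominant branch sometimes stops and the suppressed one catches up. The longer bud's share then sinks toward a half, which misleads anyone reading it as the strength of competition.

That could happen in your controls, but it can't change your count. Branches don't shrink, so an explant qualifies for good once either bud passes 15 mm. It counts once whether the other bud grows alongside, follows later or never starts.

Expect most healthy controls to qualify, with one branch or two, and few or no treated explants if the inhibitor works as supposed. Measure on day 14 as planned and compare the two percentages.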